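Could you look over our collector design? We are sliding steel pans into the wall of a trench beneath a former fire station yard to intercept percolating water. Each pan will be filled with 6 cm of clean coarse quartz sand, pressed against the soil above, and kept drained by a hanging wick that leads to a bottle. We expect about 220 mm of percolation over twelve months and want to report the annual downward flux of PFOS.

Each bottle receives what the soil releases minus what the pan retains, and drained sand retains PFOS strongly at its air-water interfaces. Allow roughly 65 mm of drainage per centimetre before breakthrough, an estimate that could be wrong severalfold. Your fill needs about 390 mm, so it could hide most of the year's flux.

Replace it with supported stainless mesh, or keep the delay below about 22 mm, a tenth of your percolation. Mesh is unproven here, so compare PFOS with bromide under realistic unsaturated flow. Finally, extract any fill, including its pore water, and count that PFOS as leached.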